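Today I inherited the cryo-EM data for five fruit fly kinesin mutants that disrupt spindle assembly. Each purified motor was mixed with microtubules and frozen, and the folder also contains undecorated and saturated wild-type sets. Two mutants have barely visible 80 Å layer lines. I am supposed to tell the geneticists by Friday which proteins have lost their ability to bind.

I cannot call those two nonbinders yet, because attached heads that rock about also dim that line. I will average unselected segments in real space, scale to tubulin, and integrate a generous band outside the wall. That integral, M, gives coverage as (M − M_bare)/(M_saturated − M_bare). If plenty of density accompanies a faint line, I will report disordered binding. This score is not well validated and could miss extremely mobile heads, so I will also co-sediment both mutants in the imaging buffer and nucleotide, alongside microtubule-free controls.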